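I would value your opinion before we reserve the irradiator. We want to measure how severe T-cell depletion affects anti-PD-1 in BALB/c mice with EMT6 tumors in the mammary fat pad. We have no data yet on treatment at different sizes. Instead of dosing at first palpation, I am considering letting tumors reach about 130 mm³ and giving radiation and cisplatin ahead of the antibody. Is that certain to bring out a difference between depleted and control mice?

No. That separation is known for subcutaneous MC38 and B16F10 in C57BL/6 mice, and you are changing the strain, tumor and site.

Your caution about early dosing is sensible, though. Just-palpable MC38 can respond in severely depleted mice, making their deficit look harmless, and EMT6 might do likewise. Late dosing without other therapy can fail in controls too, leaving no benefit to lose. Labs report mixed results on that, so find out before adding anything.

Begin with intact BALB/c mice, giving anti-PD-1 or isotype at a range of sizes from just palpable to 100–200 mm³. Take the largest responsive size into your host comparison. If the groups separate repeatedly, you can do without the irradiator. If they benefit alike, increase the challenge.

Should advanced tumors ignore the antibody in controls, pilot chemoradiotherapy followed by anti-PD-1 or isotype. Check that your strain tolerates the doses, and count blood T cells before and after, since the treatment may itself deepen the shortage. Proceed only if controls clearly gain from the antibody, and describe the outcome as applying after chemoradiotherapy.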